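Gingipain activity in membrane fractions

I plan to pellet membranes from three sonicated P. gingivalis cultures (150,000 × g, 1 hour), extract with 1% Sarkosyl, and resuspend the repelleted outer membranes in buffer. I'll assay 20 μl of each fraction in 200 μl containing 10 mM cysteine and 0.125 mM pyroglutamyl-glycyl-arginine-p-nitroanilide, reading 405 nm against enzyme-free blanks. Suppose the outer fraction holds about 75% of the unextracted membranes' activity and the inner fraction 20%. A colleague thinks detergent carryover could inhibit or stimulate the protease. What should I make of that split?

The substrate reports arginine-specific gingipain activity, and the two fractions bring different amounts of detergent to the assay. The inner membrane fraction is the 1% Sarkosyl supernatant, so a tenfold dilution leaves about 0.1%. The outer membrane pellet is resuspended in buffer and carries much less, while the unextracted membranes contain none.

An anionic detergent at 0.1% could plausibly change protease activity, so the colleague's concern deserves a calculation. For the inner fraction really to match the outer, Sarkosyl would have to suppress its activity nearly fourfold. The fractions would then together contain 150% of the starting activity. Instead, assuming that the percentages account for fraction volumes, they sum to 95%, and the largely detergent-free pellet leaves only about 25% for everything else. Inhibition might thus have lowered 25% to 20%, which changes little. Stimulation in the supernatant would mean that the true inner share is even smaller.

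Extraction might also activate the pelleted enzyme, for example by opening vesicles. To erase the difference, however, it would have to inflate the outer activity by about half while the inner activity fell by about 60%, with the two errors happening to cancel. That is unlikely, particularly for a surface enzyme in sonicated membranes that is already accessible to a small substrate. Assaying unextracted membranes with and without 0.1% Sarkosyl would supply a correction if exact percentages matter.

The split should be read as showing that most membrane-associated arginine gingipain activity, roughly three quarters, is in the outer membrane, consistent with its attachment to surface lipopolysaccharide. Detergent carryover is unlikely to alter that conclusion. The remaining 20% need not be a true inner membrane pool, since modest solubilisation or incomplete pelleting of outer membrane would account for it.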